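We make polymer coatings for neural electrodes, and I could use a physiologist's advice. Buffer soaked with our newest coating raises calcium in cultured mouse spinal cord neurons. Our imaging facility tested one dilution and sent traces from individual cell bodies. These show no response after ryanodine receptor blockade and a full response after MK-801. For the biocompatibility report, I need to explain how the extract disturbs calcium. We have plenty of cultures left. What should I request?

Ask above all for measurements that include the neurites. Cell bodies can mainly report their own stores, so your extract might be driving considerable NMDA receptor influx without altering how those traces respond to MK-801.

Have the facility supply three curves per field, covering processes, cell bodies and all cellular pixels. Each should show background-subtracted fluorescence change divided by baseline for at least five minutes, with NMDA as a positive control. Request several extract strengths, including stronger ones, under MK-801, store blockade, both and neither. Use buffer that never touched the coating as your vehicle.

Also arrange a radiotracer assay, since the evidence placing hidden influx in dendrites is indirect and comes from another neuron type. Cultures receive extract and ⁴⁵Ca for ten minutes, are washed with ice-cold calcium-free buffer plus 2 mM EGTA, and are lysed for counting. Calculate inhibition as 1 − (extract with blocker − blocker alone)/(extract − vehicle).

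Should MK-801 prevent the added uptake, report both NMDA receptor-dependent entry and a store-dependent somatic rise. Avoid assigning percentages to them, because counts and fluorescence measure different quantities.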